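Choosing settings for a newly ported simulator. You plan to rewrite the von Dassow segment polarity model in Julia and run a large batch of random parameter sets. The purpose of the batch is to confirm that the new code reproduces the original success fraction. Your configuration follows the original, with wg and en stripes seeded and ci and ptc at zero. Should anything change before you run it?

No change is needed. Starting ci and ptc at zero is a problem when the aim is to discover which parameter sets can form the pattern. For that purpose it misses most of them, and starting the subnetwork at each set's steady state outside the en stripe finds about six times as many.

Your batch, however, is meant to reproduce a benchmark, and the original start is part of that benchmark's definition. A more productive start would raise the success fraction even in flawless code, so you could no longer read a disagreement as evidence of a porting error.

Match the original equations, sampling ranges, starting values, run length and scoring rule. Divide the successes by the number of draws, n, to get the fraction p. Its sampling standard error is the square root of p(1 − p)/n, and the reference fraction has sampling error too. Treat a gap well beyond those errors as a reason to inspect the code and settings. Run the batch with ci and ptc at zero.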